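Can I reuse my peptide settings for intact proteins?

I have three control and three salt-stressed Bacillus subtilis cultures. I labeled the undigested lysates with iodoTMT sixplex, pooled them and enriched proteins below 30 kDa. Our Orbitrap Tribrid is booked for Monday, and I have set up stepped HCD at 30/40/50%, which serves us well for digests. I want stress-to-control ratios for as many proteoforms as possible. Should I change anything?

Best answer: Yes, change the fragmentation. An intact protein gives useful sequence ions at energies well below those that release its reporters. With your settings, perhaps only a quarter of the cysteine-containing identifications will have all six channels, although the ratios you do get can look fine.

Give every precursor two MS2 scans: CID at 25% normalized collision energy to identify it, and HCD at 80% to quantify it. Expect about 30% fewer identifications but roughly twice as many quantified proteoforms. Even then, only around 60% of those containing cysteine will be complete.

Start with a 2 m/z isolation window, and use FAIMS with stepped compensation voltages if you have it, since it can raise the yield substantially. Afterward, keep only cysteine-containing proteoforms with six reporters. Reporters on anything without cysteine suggest co-isolation.

These energies rest on limited evidence from one instrument, so make Monday's first injection a pilot. Count what fraction of the cysteine-containing identifications have every channel, and judge any adjustment by the number quantified.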